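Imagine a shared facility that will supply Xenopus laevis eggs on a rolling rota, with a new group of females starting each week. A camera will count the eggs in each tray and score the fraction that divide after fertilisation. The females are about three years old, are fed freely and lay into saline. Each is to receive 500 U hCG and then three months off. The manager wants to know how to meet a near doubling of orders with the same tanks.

Each pair of camera readings comes from one hormone-triggered ovulation: the count reflects how many eggs the female released, and the dividing fraction reflects the eggs, the sperm and that day's conditions.

**Question 1. How can the rota yield more without more frogs?**

Once ethical approval is in place, bring each group back on day seven for another 500 U, and only then begin its three-month rest. Waiting months after every ovulation misses a second clutch about as large as the first. A slight reduction could be hidden by the variation between clutches, but output per cycle comes close to doubling. The cost to the animal is an extra procedure and a stronger corticosterone response, about twice baseline instead of one and a half times. This has subsided by her next cycle.

**Question 2. Will dividing embryos double too?**

Not necessarily. The fraction cleaving in second clutches averages some two-thirds of the first week's. It would be premature to attribute this to re-induction, since chance, sperm or day could produce the gap, and second clutches are not clearly worse than those of females induced once per cycle. The rota makes a check easy, because every week includes both rested and returning animals. Fertilise all their clutches with the same sperm, give each its own tray, and compare both camera readings across several weeks.

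**Question 3. What should the manager do about a shortfall?**

Begin with the formula: eggs to inseminate = embryos wanted ÷ (first-week cleavage fraction × 2/3). If the first-week fraction were 0.6, an order for 400 embryos would need 1,000 eggs, up from about 670. Use several mothers, read cleavage early and top up as required. Whether this fully compensates remains to be shown. The manager should introduce the day-seven return, remove the margin if the two groups match, and substitute the facility's own ratio if a gap persists.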